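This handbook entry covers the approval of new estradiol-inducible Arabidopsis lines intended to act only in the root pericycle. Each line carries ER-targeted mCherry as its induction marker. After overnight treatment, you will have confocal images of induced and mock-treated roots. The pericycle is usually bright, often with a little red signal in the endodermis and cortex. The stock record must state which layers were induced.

1. Take thin, magnified sections through the dim cells' nuclei, exposing for those cells. Brightness alone misleads because the construct can also make free mCherry, which travels through plasmodesmata.
2. Record layers showing a network and a ring around a dark nucleus as induced, because ER protein generally stays in its cell.
3. Record layers with only nuclear and cytoplasmic signal as probable recipients, because this indicates free protein. Weak induction remains possible.
4. Apply this check even when lines agree, because a shared construct reproduces the same halo.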